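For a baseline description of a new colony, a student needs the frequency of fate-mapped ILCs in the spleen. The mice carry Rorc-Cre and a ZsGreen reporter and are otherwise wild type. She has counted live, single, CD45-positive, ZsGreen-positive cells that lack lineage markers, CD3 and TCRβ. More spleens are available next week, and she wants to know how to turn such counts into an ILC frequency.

Stain next week's spleens for CD5, preferably in a separate channel, and exclude positive cells from that gate. Abundant αβ T cells share the reporter, and some downregulate CD3 and TCRβ together while retaining CD5.

The apparent frequency A is therefore I + T, the ILCs plus leaked T cells. If f is the gate's CD5-positive fraction, T ≈ fA, so I ≈ A(1 − f).

T cells can form most of the gate, but estimates rest on few mice. Measure f in each spleen, setting the boundary with a fluorescence-minus-one control and its own T cells.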